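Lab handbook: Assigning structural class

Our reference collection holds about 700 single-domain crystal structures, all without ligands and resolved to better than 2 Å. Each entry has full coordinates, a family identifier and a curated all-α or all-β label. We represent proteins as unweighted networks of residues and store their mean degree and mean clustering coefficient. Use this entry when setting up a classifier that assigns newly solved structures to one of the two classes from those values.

1. Build Cα networks at cutoffs from 5.0 to 8.5 Å, using 0.1 Å steps up to 6 Å and keeping sequence neighbours. This step matters most. The customary 7–8.5 Å mixes the classes, probably because both form triangles. Around 5.5 Å, helices close triangles while sheets close few. At 5.0 Å, clustering nearly vanishes and the classes can trade places.

2. Compute both summaries for every network, so that only the cutoff varies. Mean degree is k = 2E/N for E links and N residues. Clustering C is the residue average of 2t/[d(d−1)], where d is the residue's degree and t counts links among its neighbours. Assign zero when d is below two.

3. Fit a logistic regression on k and C at each cutoff, and choose the cutoff using training families only. Letting test structures influence the choice inflates accuracy.

4. Score each class on held-out families. Work with hundreds of proteins, since twenty per class can look separate by chance.

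5. Record the width of the successful range, which will probably be small. Attribute any overlap only to the cutoffs tried, because the same averages may succeed elsewhere.

6. If you need more tolerance, use complete heavy-atom coordinates and allow only the following links, since indiscriminate atomic contacts blur the classes:
   - Join consecutive residues.
   - Join main-chain or side-chain hydrogen-bond donors and acceptors within 3.8 Å.
   - Join hydrophobic residues with side-chain carbons within 5.0 Å.
   - Join oppositely charged residues with side-chain nitrogen and oxygen within 6.0 Å.
   - Join disulfide sulfurs within 2.2 Å.

   Tune the hydrogen-bond distance first, as it matters far more than the hydrophobic one. Expect separation across roughly 3.4–5.0 Å, with all-α higher on both measures.

7. Exclude α+β and α/β proteins, which overlap both groups. Check ligand-bound or lower-resolution structures against known labels first, because performance there is unestablished.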